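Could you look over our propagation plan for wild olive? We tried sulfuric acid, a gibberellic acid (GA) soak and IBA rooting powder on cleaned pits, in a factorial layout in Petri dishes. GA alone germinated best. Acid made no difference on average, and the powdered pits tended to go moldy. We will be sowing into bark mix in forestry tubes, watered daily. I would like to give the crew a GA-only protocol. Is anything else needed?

Keep the acid and powder until you have tried them in those tubes. A dish holds GA against the pit, whereas daily watering may flush it away unless scarification has let enough inside. Powder that molds on wet paper may also be harmless in bark that dries. These mechanisms are unproven, and olive may behave differently, but your best dish treatment could fail outdoors while the combination succeeds.

1. Reexamine acid separately with and without IBA. Opposite effects can average to zero.
2. Sow six groups of about 70 pits under normal nursery care: untreated, acid, GA, IBA, acid with GA, and all three. This is the essential step. Take hormone doses from your dishes, and calibrate acid time for olive.
3. Apply acid first, since it would degrade the hormones, then neutralize, wash and dry. Soak in GA, drain and dry. Dust with IBA last so that it stays on.
4. Count for at least two months, and longer if emergence continues.
5. Analyze live seedlings per pit sown with a binomial model, adding a treatment-by-setting interaction when you include the dish data.

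Give the crew whichever protocol wins in the tubes.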